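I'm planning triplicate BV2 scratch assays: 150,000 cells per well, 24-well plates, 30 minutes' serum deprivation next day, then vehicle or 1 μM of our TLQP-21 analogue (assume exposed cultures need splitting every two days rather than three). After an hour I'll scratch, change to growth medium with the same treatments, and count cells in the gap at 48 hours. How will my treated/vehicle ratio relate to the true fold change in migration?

Your gap count will include both cells that moved in and their descendants, so the difference in growth matters. Thirty minutes without serum won't arrest BV2 cells, and they then spend 48 hours in growth medium.

Splitting every two days rather than three, at the same dilution, implies about 1.5 times the net growth rate. If vehicle cells double roughly daily, they expand fourfold during the assay while treated cells expand eightfold. That gives about a twofold difference with no change in motility. More generally, the factor is the cube root of your split ratio, roughly 1.6 for 1:4 or 2.2 for 1:10. Crowding may reduce this, but cells in the gap have room to divide. If the gap fills in both groups, the ratio will instead be compressed towards one.

Your ratio will therefore most likely overestimate the true migration fold change, by roughly 1.5- to twofold while the gap remains open, and could show an increase where none exists. I'd count at 8–12 hours and block division in both groups with a tolerated mitomycin C dose, confirming equal cell numbers in parallel unscratched wells. Alternatively, track individual cells by time-lapse imaging to measure movement directly.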